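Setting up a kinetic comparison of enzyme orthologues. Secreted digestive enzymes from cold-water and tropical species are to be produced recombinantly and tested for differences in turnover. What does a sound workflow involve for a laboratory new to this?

Produce every orthologue the same way and compare turnover per active site across several temperatures. Pilot one cold-water and tropical pair first.

1. Choose several closely related pairs, so that ancestry isn't mistaken for adaptation.
2. Express sequence-verified constructs with identical tags and matched codon usage. Secretion from Pichia at about 20 °C suits disulphide-rich enzymes, with insect cells as a fallback. Make proteases as zymogens and activate them afterwards.
3. Purify cold and titrate active sites where possible, even after inhibitor affinity purification, because inactive protein lowers apparent kcat.
4. Measure initial rates at eight substrate concentrations spanning roughly 0.2 to 10 times Km, from 5 to 35 °C, adjusting pH at each temperature.
5. Fit kcat and Km for three independent preparations each. Codon usage and expression temperature may affect folding, so confirm key differences by remaking the pair at a second expression temperature.

Check residual activity after incubation at each assay temperature too, as cold-adapted enzymes can inactivate during warm assays.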